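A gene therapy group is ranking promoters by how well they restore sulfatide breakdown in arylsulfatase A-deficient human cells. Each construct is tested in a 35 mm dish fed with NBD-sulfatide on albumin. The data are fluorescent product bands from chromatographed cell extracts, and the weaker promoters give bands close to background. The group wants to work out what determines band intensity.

A band's intensity is proportional to substrate delivered, times fraction degraded, times fraction of product recovered. Activity sets the middle term, so raise the other two.

Sulfatide is anionic, so deliver it like DNA. Per dish, dissolve 5 nmol in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to the medium. Uptake can be three to four times that with albumin, though this needs checking in your cells.

Products are mostly exported, making recovery from cells poor. Therefore load for 6 hours, wash, chase for 18 hours, and analyze the chase medium.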